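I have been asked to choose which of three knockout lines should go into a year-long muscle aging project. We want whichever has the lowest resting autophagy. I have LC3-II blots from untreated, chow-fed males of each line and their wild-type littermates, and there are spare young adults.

I can't rank turnover from abundance, so I need each line's LC3-II gain with colchicine over vehicle. Fed mice usually show one, but not in every lab, and a failed response would make the lines look tied.

I'll therefore try fed wild types first, injecting 0.4 mg/kg intraperitoneally at 0 and 24 hours and harvesting at 48. Clear accumulation means everyone stays fed. Otherwise I'll seek approval for short, monitored fasts during treatment, which would rank induced flux only. I won't try 0.6 mg/kg, which can kill.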